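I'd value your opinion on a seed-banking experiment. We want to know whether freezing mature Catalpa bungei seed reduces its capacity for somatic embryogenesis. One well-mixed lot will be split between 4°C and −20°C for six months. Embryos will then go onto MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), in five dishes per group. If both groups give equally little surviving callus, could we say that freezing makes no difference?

Differences between mother trees won't confound you, since both groups come from one mixed lot. But you are reading a treatment through an assay adopted from other species. If that assay fails even with the best material, all groups sink to the same floor, and real differences disappear.

Your induction medium is likely to be that floor. Mature C. bungei embryos form brown callus on it, which dies at subculture. Nobody knows whether the 2,4-D, the low cytokinin or both are at fault, and only one genotype has been described. Still, equal failure would say nothing about freezing, and you might approve storage that damages the seed.

Induce both groups on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), which should give green callus on around half of sound explants. Record this green, compact tissue separately and keep it, because it is the source of later embryogenic callus. Pass it through DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, then compare embryogenesis after returning it to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.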